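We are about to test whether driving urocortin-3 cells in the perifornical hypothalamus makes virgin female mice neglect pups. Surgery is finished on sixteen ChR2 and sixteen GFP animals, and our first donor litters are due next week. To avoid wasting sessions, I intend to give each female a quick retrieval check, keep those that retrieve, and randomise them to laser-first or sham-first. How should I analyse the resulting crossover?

Change the design before the litters arrive. Your retrieval check is also a lesson in mothering, and that one laser-free meeting may make the females resistant to activation of these cells. Randomising without the check would still put the sham-first half at risk. No analysis can recover an effect lost this way.

Keep all thirty-two away from pups while they get used to the room and patch cord. Then give everyone, including GFP animals, the same three sessions at daily intervals: light on, light off, light on. Offer two pups aged one to four days across the home cage from the nest, for just five minutes after snout contact. End the session if there is a bite.

Analyse retrieval and nest time with pups for a group-by-session interaction, censoring latencies when females never retrieve. The deficit should appear mainly at the second illumination, when controls are still getting better, so an ordinary first day is no reason to quit.

Support for this ordering is limited. Verify that controls improve, and inspect the middle session for leftover suppression.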